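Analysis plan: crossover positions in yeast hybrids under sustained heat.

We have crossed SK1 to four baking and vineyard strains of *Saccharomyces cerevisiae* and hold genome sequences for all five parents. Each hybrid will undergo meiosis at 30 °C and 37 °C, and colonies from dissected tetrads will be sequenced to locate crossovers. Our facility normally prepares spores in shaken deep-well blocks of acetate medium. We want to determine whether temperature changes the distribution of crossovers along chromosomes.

Spores will be prepared on agar by default. Near the upper temperature limit, liquid cultures can yield almost no asci from a strain that sporulates well on plates. Relying on blocks could therefore make us discard usable hybrids. We will try plates before considering a cooler treatment or a heat pulse.

1. We will grow three independent colonies per hybrid overnight, each in 5 mL YPD at 30 °C, without acetate pregrowth.
2. Cells will be pelleted gently for two minutes and resuspended in 450 µL sterile water.
3. We will spread 150 µL per plate on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
4. Plates will remain at 30 °C or 37 °C for ten days. Any earlier harvest will require a time course first.
5. A quarter of each lawn will be scraped into 1 mL water and scored within three days.
6. We will count at least 200 cells twice. Efficiency equals asci divided by the sum of asci and unsporulated cells. Four-spored asci will be tallied separately, since heat can increase incomplete asci.
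7. The number of cells to screen will be the required number of tetrads divided by their fraction of all cells.
8. We will dissect about 24 tetrads per hybrid and temperature to check viability before sequencing. This estimate will apply only to complete asci.

Evidence for the advantage of plates covers few strains and supports the procedure as a whole, without explaining it. Hybrids with SK1 often sporulate at 37 °C, but ours may not. We will therefore pilot each in both blocks and plates and make the final choice by tetrad yield at 37 °C. Controls will use the same method, keeping it from being confounded with temperature. Any failure will be reported together with the culture conditions tried.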